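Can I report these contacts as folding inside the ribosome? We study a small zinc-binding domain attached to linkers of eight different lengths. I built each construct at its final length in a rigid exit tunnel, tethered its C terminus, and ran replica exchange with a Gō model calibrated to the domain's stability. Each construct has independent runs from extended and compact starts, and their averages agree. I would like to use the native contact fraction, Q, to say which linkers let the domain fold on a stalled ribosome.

Average Q over the equilibrated samples at your target temperature, separately for each construct, and plot it against linker length. Discard the initial relaxation and take uncertainties from the independent runs. Agreement between extended and compact starts is the usual evidence that sampling is adequate, and you already have it.

High Q in a tunnel does deserve suspicion when a simulation adds residues as it runs. If they arrive faster than the chain can move toward the exit, the chain seems to bunch up and gain extra contacts. Your constructs each had their final length from the first step, however. Nothing was being fed into the tunnel, so there is no addition rate to slow down or test.

You can therefore read the curve as your model's equilibrium dependence on linker length. If the Q distribution has separate folded and unfolded peaks, put a cutoff in the valley and report the fraction above it too. Any stabilization by the walls is part of that equilibrium. Describe the result as applying to stalled complexes, as you planned.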